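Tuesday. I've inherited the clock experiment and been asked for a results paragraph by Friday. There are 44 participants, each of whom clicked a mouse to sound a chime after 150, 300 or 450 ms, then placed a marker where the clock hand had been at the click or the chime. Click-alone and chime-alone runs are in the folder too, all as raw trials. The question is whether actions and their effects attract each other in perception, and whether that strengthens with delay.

Ordinarily I'd run an ANOVA on baseline-corrected means, but it can't separate attraction from sometimes marking the wrong event. A steady 4% mix-up rate would yield about 6, 12 and 18 ms per event, handing me a convincing delay effect for nothing.

So I need distributions, person by person. I'll zero times on the click and keep the stragglers, which might be either mistakes or intermittent binding. Baseline means and variances fix my two normal densities, with the chime's displaced by each delay. Those alone are my null. Next I'll fit one p per person in (1 − p) × correct density + p × other density. Against these go the causal-inference models, probability matching and model averaging, with the causal prior free. Having three delays lets me free the expected delay too.

I'll rank by AIC, with anything within about 2.5 tied. I don't know how separable the variants are here, so I'll simulate and refit. I'm deciding today to show results with and without the people favoring mix-ups, alongside p and the model counts.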